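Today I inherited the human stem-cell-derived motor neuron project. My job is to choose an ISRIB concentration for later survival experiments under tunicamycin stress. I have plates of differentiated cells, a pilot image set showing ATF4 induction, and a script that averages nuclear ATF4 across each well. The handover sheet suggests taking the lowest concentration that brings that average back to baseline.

ATF4 and translation can respond separately in neurons. In rat cortical neurons given 100 nM thapsigargin, 500 nM ISRIB partly rescues synthesis yet barely lowers ATF4, despite suppressing it in nearby non-neuronal cells and HEK293 cells. Chasing baseline ATF4 could make me reject effective doses.

The literature is mixed and my system differs, so I must check afresh. I'll titrate tunicamycin and ISRIB, measuring ATF4 and homopropargylglycine incorporation in MAP2-positive cells. A PERK inhibitor, which should suppress ATF4 even where ISRIB doesn't, will be my control. I'll choose the dose by translation recovery.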